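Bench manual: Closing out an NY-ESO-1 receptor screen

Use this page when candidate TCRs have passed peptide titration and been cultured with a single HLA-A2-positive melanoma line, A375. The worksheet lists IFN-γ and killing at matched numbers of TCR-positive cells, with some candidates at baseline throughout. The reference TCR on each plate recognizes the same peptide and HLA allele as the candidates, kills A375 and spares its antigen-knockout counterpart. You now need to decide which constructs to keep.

The reference TCR shares the candidates' epitope and recognizes A375 specifically. Single-line negatives are doubtful when no receptor against that epitope responds, since antigen level or cell background could be responsible. Here, presentation is established, so proceed normally.

1. Drop candidates that stay at baseline, because they failed on an informative target. No second line is needed for this decision.
2. Drop any that attack the knockout, because that response is not antigen-specific.
3. Advance the remainder to functional ranking, because they recognize the naturally processed epitope.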